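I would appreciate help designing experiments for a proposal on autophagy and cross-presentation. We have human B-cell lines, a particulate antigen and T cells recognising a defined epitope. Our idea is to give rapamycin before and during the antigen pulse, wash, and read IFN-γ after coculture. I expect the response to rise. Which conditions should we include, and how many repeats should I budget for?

Build the proposal around a likely fall. Although rapamycin induces autophagy, treated B cells can elicit less IFN-γ after extensive washing, even with peptide that needs no processing. Unchanged viability, uptake and MHC-I do not rule this out.

1. Give priority to a matched control. In every line, test particles and minimal peptide with vehicle and each drug dose. Titrate them to similar, submaximal responses, since excess peptide can disguise suppression.

2. Obtain R, the drug response divided by the vehicle response, for each antigen in each experiment. Form D = ln(R for particles) − ln(R for peptide) and test it directly against zero. If both ratios drop and D is close to zero, suspect general suppression. The subtraction assumes that suppression affects both arms proportionally.

3. Use a pilot to size the work. Allow about 8(s/d)² + 2 independent experiments for 80% power at two-sided α = 0.05, where d is the log effect sought and s is its between-experiment standard deviation. When s equals d, that means ten. Use ln(R) for the overall decrease and D for processing claims.

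4. Transfer supernatant from washed, treated cells onto T cells stimulated by untreated, peptide-loaded cells. Inhibition relative to vehicle supernatant would suggest carryover. Neither carryover nor impaired stimulatory function is an established explanation.

5. Add another perturbation, always measuring labelled-particle uptake and surface MHC-I. Claim processing only for particle-specific changes that uptake cannot explain. Starvation can increase uptake. Chloroquine, cathepsin S inhibitors and 3-methyladenine can lower peptide responses, and 2–5 mM 3-methyladenine can reduce MHC-I or uptake. ATG5 hairpins can kill EBV-transformed cells, and a null result after roughly half knockdown says little.

The expected fall rests on narrow evidence, so let your pilot check it. It may not apply to primary dendritic cells, fixed cells or vaccination in vivo, and it leaves autophagy's role unsettled.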